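Watch a predatory bug ignore most of its caterpillars, and you might conclude that it is a poor hunter. But bugs that get rich moth eggs in alternate periods eat far fewer caterpillars than bugs that never get eggs. They are probably living on reserves.

You could similarly misjudge azide as having little effect on particle motion inside yeast. Given in glucose medium after a sugar-free wash, it slows particles modestly. Added directly, the same dose slows them sharply, probably through stronger acidification. In each case, part of the result is settled before the test begins.

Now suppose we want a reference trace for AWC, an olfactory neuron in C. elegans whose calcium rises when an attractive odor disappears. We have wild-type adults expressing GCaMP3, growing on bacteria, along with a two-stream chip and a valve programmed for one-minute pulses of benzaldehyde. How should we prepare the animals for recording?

We are being asked to choose a recent past for our subjects, and they will take it with them under the microscope. The bacteria stand where the moth eggs stood, and the transfer stands where the wash did. Those examples tell us where to look, but supply neither a mechanism nor a size. You might guess that a fed worm responds a little less. In fact, its response can be effectively absent, for reasons still unsettled. Our reference trace would then show a working neuron apparently doing nothing.

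So plan on time without food, and, because laboratories report mixed results, verify that it matters in your hands. Put separate groups on food-free plates for 0, 15, 30, 60 and 120 minutes. Record at least ten animals per group, and compare their peaks with buffer-only switches, since even noise has a positive maximum. Use the shortest fast that works consistently, measuring it all the way from leaving the bacteria to receiving the odor.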